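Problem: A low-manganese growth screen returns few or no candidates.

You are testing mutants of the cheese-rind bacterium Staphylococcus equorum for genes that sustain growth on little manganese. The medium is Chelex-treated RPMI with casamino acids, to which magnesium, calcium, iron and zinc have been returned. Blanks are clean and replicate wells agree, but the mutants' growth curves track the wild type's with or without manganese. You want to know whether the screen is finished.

**Possible cause.** The iron you returned may be hiding the defects. A supplement of only 1 µM can restore growth to a mutant that is sensitive to manganese shortage. Iron may stand in for manganese in some enzymes, although that explanation is untested. The effect is known from one gene in a related species, so use the steps below to see whether it affects yours.

**Remedy.**

1. Remake the medium without manganese, iron or zinc. This is the change that matters most. Chelex-treat RPMI containing 1% casamino acids, and add nothing except 1 mM MgCl₂ and 100 µM CaCl₂.
2. Grow the overnight starters in this base to limit carryover, and inoculate at 1:100.
3. Give each strain five wells: plain base, 1 µM manganese, 1 µM iron, 1 µM zinc, and the three metals together. If plates are scarce, begin with the first two and run all five on the hits.
4. Try the layout first on wild type and, if possible, a mutant known to be sensitive. Wild type by itself cannot show masking. If it hardly grows, titrate in the minimum supplement needed, and make sure the mutant is still impaired.
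5. Subtract blanks, choose a time before the curves flatten, and compute R = mutant OD / wild-type OD for each condition.
6. Flag strains with R under one in plain base and closer to one with manganese. Do not discard those that also recover with iron, since your original medium would have hidden them.
7. Verify manganese specificity separately, as the base is low in several metals. Either show that removing the manganese importers worsens the defect relative to the importer-deficient parent, or show that calprotectin produces it while a variant unable to bind manganese does not.
8. Repeat the hits with other carbon sources and with oxidative stress, because defects can vanish or reverse as conditions change.

**Exception.** Keep your original medium if you specifically want genes needed while iron is plentiful.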